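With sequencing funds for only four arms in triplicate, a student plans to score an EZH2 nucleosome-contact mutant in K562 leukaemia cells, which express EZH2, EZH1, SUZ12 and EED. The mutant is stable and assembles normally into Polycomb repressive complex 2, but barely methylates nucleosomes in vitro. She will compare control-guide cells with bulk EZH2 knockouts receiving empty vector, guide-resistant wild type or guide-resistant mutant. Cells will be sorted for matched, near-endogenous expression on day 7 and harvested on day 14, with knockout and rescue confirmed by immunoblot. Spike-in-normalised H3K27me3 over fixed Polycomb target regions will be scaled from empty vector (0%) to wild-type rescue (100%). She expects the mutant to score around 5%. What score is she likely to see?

A score near 5% assumes that the mutant adds a little activity to an otherwise unchanged knockout background. Instability and unequal expression are addressed by the mutant's characterisation, sorting and immunoblots. Spike-in normalisation preserves global differences, and two weeks of K562 division should largely dilute the original H3K27me3. Unedited cells in the bulk knockout should contribute similarly across the three knockout arms.

The zero point needs more thought. Empty-vector cells still contain EZH1, which can assemble with SUZ12 and EED and no longer has to compete with EZH2 for them. Although weaker than EZH2, it can maintain some H3K27me3, particularly at the Polycomb targets being scored. Zero therefore represents whatever EZH1 sustains without competition.

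The mutant changes that background. Because it is stable and assembles normally, it should draw shared subunits into complexes that barely methylate nucleosomes. Near-endogenous expression does not prevent this, since EZH2 is ordinarily the dominant partner in proliferating cells. The mutant thus contributes little activity while probably displacing some EZH1. For illustration, if wild-type rescue gives 100 units, empty vector 20 and the mutant 12, the score is −10%.

A small positive score remains possible if EZH1 contributes very little, if SUZ12 and EED are available in excess, or if the mutant works better in cells than in vitro. Nothing stated establishes any of these. Even a result of 5% could reflect greater residual activity offset by lost EZH1 activity, so the score measures the net effect of adding the mutant.

The four arms remain suitable for that measurement, provided she does not clip the scale at zero or treat a negative value as a failed experiment. She is most likely to see a score below 0%, with less H3K27me3 than empty vector, by a margin that depends on how much EZH1 was sustaining.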